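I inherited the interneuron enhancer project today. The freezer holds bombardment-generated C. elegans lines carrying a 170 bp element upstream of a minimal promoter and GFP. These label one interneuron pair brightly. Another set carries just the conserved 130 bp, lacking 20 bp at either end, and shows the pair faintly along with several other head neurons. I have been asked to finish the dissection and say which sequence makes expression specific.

I am tempted to work only on the 130 bp, but those extra neurons bother me. My pair might be glowing as part of a general neuronal activity. Nothing here tells me that the full element would tolerate changed ends, and it could go entirely dark with its core untouched.

So the 170 bp stays as my reference. My priority is six constructs, with the left, right or both ends either removed or replaced by 20 bp of unrelated DNA apiece. One already exists. I will score the pair and the other neurons separately, using several independent, marker-positive lines beside the reference.

If removal and replacement disagree, I will try another filler and some intermediate native lengths, remembering that longer need not mean brighter. Silence from each end separately would be hard to blame on a chance repressor site.

Afterward I will reverse the core, halve it and mutate blocks, then carry interesting mutations back into the 170 bp. I cannot predict the outcome, and each claim will have to name its construct.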